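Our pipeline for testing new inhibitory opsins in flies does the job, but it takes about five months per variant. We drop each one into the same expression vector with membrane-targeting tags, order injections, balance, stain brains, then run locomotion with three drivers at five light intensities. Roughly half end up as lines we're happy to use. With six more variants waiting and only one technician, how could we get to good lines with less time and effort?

I'd run all six as one batch and put a quick behavioral test first, so that only the winners get stained and fully characterized. Generation times are fixed, but you can stop spending the full effort on the half that fail.

- Outsource the cloning and transformant screening. Use one attP site, such as attP2, so that variants are comparable and one or two verified lines each are enough. Expand your driver stocks while you wait.
- Cross the first transformant males to one strong driver, such as OK371-GAL4, while balancing in parallel. A male can be mated to both sets of females, and this saves about two generations.
- Test 10 to 15 retinal-fed offspring carrying the insertion in darkness and at one low and one high intensity, alongside GtACR1, driver-only and insertion-only controls. Larvae give an answer within a week, but use adults if that's where you need the tool.
- Set the pass criteria beforehand, for example normal survival and dark behavior, at least 80% immobilized, and recovery as expected for the channel.
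- Give only the best two or three the remaining drivers and full intensity series. Check localization by native fluorescence if they're tagged, saving antibodies for unclear cases.

That should give you a first decision roughly two to three months after sending DNA. Before committing, check your old data to see which driver and intensities best predicted your final verdict, and why the rejects failed.

If most failed through poor trafficking or small currents, a two to three week screen in cultured cells could save injections, especially if a collaborator can patch them. Otherwise I'd skip it, since good behavior in culture doesn't guarantee it in fly neurons.

If most were toxic or leaky in the dark, exclude stray light, then try a vector with fewer UAS repeats, because your standard expression level may be spoiling usable opsins. Injecting both versions in the same batch would save a second round. The right level depends on the protein. With trafficking and ER-export tags, start the bistable anion channel Aion at 5xUAS, since 20xUAS can impair unlit behavior, but keep the potassium channel KCR1 at 20xUAS, where it works. New variants are hard to predict, so let the dark test guide you.

For your technician, a multiwell arena with scripted light steps and automatic tracking will probably save the most hands-on time.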